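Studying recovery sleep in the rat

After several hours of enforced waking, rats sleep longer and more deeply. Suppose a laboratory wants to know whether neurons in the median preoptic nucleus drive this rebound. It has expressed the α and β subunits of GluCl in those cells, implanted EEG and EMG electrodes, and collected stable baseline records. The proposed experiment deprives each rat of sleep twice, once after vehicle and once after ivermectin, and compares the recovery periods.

Choose the ivermectin dose in animals that lack a functional channel before using it to test the neurons. In mice, 10 mg/kg given intraperitoneally can itself add wakefulness and remove NREM and REM sleep. A similar action in rats would weaken the rebound and make the targeted cells seem necessary for it. Using each rat as its own control offers no protection, since drug exposure and silencing arrive together.

There may be little room to lower the dose. In mice, with propylene glycol as the vehicle, about 5 mg/kg appears to allow silencing while sparing control sleep, whereas 2.5 mg/kg appears too little to change sleep even with both subunits. These figures have slender support and supply no correction factor. A new species requires its own validation, as follows.

1. Prepare control rats with the same operation, delivering the β subunit alone.
2. Collect 24 hours of baseline EEG/EMG from them and at least 48 hours after each candidate dose, treating 5 mg/kg only as a starting point. Discard any dose that moves any sleep state. Require confidence intervals narrow enough to exclude a change comparable to the expected phenotype.
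3. On the second day after dosing, demonstrate silencing in two-subunit rats by electrophysiology or by c-Fos staining with a cell-type marker.
4. Give both groups vehicle first and ivermectin afterward, at a matched circadian time, and record for four days. Examine every light and dark phase separately, since an effect may be delayed or confined to one phase.
5. Compute the mean ivermectin-minus-vehicle change for each group. Subtract the control value from the two-subunit value, and test the group × treatment interaction.
6. Repeat the comparison in both groups under sleep deprivation. A dose that spares undisturbed sleep may still alter recovery.

A weaker rebound implicates the neurons only to the extent that it exceeds any weakening in the drug-treated controls.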